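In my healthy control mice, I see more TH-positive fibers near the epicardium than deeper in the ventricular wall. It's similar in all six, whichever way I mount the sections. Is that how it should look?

Yes, that's the normal pattern. Sympathetic nerves run from the base of the heart toward the apex in the subepicardium, then branch inward, so TH-positive fibers are denser in the outer wall and thin out toward the endocardium. Seeing it in all six mice, regardless of mounting, is just what you'd expect, and there's nothing to troubleshoot.

The gradient does matter when you compare these controls with another group:

1. Use the same ventricular level and wall region in each mouse, since density also tends to fall from base to apex.

2. Divide the wall into outer, middle and inner thirds and sample each equally, so field placement can't create a group difference.

3. Measure TH-positive area per myocardial area with consistent settings, leaving out large bundles, which can swamp the fine fibers.

Keep one average per layer for each mouse, because disease can alter the gradient while barely changing the overall mean.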